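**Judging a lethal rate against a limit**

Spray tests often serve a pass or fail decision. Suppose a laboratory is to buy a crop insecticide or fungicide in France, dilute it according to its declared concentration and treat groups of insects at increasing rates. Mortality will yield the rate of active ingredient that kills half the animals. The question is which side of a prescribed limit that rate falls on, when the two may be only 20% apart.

Assay the pack before calculating doses. Such products in France give assay results from about a quarter beneath the declared content to roughly 40% beyond it. A truly weak pack understates toxicity and a strong one inflates it, however accurate the weighing.

After thorough mixing, chromatograph three separately diluted portions against a certified standard, and measure recovery on a portion containing a known addition. Because a discrepancy might be analytical, remedy poor recovery or replicate agreement first. Accept the label when it agrees within assay uncertainty. When it does not, dose by the measured content and state both values.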